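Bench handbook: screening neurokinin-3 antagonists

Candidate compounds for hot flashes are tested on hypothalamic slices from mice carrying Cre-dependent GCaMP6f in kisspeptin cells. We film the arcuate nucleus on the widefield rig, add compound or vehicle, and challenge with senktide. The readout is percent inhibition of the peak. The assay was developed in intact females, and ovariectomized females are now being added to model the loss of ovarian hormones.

Each recorded peak is resting fluorescence plus an evoked rise, and their sum must fit within the camera's range. Ovariectomy can raise resting brightness severalfold, despite apparently similar indicator protein and no extra baseline events. Inherited settings may therefore clip vehicle responses and make antagonists look weak.

1. Before screening, try senktide alone in both kinds of tissue. Ovariectomized slices also respond more strongly, so they are the likeliest to saturate. The evidence rests on one reporter line, so establish the size of the gap yourself.
2. If one setting cannot serve both, change only illumination until baseline histograms agree. Put the 90th percentile below about 30% of range to leave room for peaks.
3. Log measured power, because matching conceals the brightness difference. Estimate it from (fluorescence − camera offset)/(power × exposure).
4. Inspect raw peaks and compare bleaching, since normalized traces can disguise acquisition faults.
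5. Calculate (F − F0)/F0, where F0 is resting fluorescence, and compare each compound with vehicle in the same hormonal state. A larger F0 shrinks an identical absolute rise.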